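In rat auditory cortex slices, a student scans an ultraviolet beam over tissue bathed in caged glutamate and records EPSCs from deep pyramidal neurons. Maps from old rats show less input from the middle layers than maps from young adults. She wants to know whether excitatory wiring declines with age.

**1. Most people would first compare the mean maps. Why can that mislead?**

Released glutamate also fires parvalbumin (PV) interneurons, whose earlier spikes apparently stop some presynaptic excitatory cells from firing. The hidden share varies across layers and could change with age, mimicking a wiring difference.

**2. Would clamping at chloride reversal or adding a blocker solve this?**

No. Clamping affects only the recorded neuron, whereas the loss occurs upstream. GABA-B antagonists leave fast inhibition intact, and GABA-A antagonists provoke epileptiform discharges.

**3. What should she do instead?**

She should express halorhodopsin in PV cells throughout the mapped area, for example using PV-Cre rats. Each neuron is then mapped with and without 593 nm light, running from 7 ms before to 60 ms after each flash. She should add up EPSCs with onsets at 3–25 ms, remove the expected spontaneous contribution, and compare ages on the silenced maps. Evidence comes only from mouse somatosensory cortex, so she must confirm that PV spiking stops and measure each layer's light-on/light-off ratio at both ages.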